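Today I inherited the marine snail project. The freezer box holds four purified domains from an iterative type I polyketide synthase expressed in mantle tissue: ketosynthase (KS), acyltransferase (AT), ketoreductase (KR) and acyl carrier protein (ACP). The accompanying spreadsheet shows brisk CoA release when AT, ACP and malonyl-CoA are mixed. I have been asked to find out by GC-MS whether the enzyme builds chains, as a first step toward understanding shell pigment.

CoA appears whenever the AT consumes malonyl-CoA, whether malonate ends up on the carrier or is lost to hydrolysis. I therefore need a no-ACP blank. Even real transfer won't tell me that this ACP, cut from its parent protein, can still work with the KS. I could spend weeks changing linkers and temperatures and then wrongly write off a good enzyme.

So my main decision is to order *E. coli* holo-ACP now and give it equal place in the first run. It normally works unattached, which might explain why it can rescue such assays. The precedent is just one bird enzyme, and many excised carriers behave well, so I'll let product formation decide.

Beforehand, I'll use mass spectrometry to measure holo content, loading of both carriers with and without AT, and KS priming. If loading or priming fails, I can use Sfp and acyl-CoAs to convert apo-carriers into their malonyl and acetyl forms.

Each 50 µL tube gets one carrier at 100 µM holo, KS and KR at 5 µM apiece, acetyl-CoA and malonyl-CoA at 50 µM apiece, 4 mM NADPH, and AT if required. My buffer is 50 mM phosphate, pH 7.5, with 1 mM DTT and 10% glycerol. That much NADPH rules out ordinary monitoring at 340 nm.

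After three hours on the bench, I'll hydrolyze in 0.35 M KOH for 20 minutes at 65 °C, acidify, extract into ethyl acetate, dry and silylate. I'll identify 3-hydroxybutyrate against a standard and watch for longer products. Leaving out KS or adding cerulenin should suppress it, and a cysteine-to-alanine KS will expose host contamination.

If only the bacterial carrier works, I'll report a competent KS and a suspect excised ACP, claiming nothing about native rate or pigment identity. If neither works, I'll check KR activity on both acetoacetyl-ACPs, consider leaving the ACP tethered, and express the whole synthase, since the KS fragment could be the trouble.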